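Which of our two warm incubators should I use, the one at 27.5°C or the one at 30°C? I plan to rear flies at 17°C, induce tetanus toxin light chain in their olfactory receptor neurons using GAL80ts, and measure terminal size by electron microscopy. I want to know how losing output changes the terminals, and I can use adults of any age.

Start with 27.5°C, after keeping the adults at 17°C for eight days. Restricting the toxin to adulthood does not ensure healthy axons, so at 30°C your micrographs could be recording injury. Waiting and cooling appear to help, although support is anecdotal and damage may persist. Before embedding anything, examine labeled axons in siblings and inactive-toxin controls, and image projection neuron responses, since a weak driver may not silence at 27.5°C. If transmission persists, raise the temperature slightly and repeat both checks. Section flies from the mildest condition that blocks output with axons intact.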